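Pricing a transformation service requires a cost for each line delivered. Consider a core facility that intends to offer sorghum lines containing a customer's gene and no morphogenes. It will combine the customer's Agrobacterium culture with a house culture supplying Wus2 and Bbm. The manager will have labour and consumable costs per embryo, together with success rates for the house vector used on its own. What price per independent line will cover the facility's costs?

Cost per line equals cost per embryo, including screening, divided by independent, morphogene-free trait events per embryo. The denominator must come from mixed infections. A morphogene vector that succeeds by itself can fail as a helper, leaving the facility with expenses and nothing to deliver. Such failure is known, on thin evidence, for an Axig1:Wus2 vector in RTx430. Weak Wus2 expression is only one possible explanation, so an expression assay cannot settle the choice.

The facility can start with pGL190, a functioning helper in which PLTP drives Wus2 and Bbm. To qualify the house vector, it should divide one embryo batch between the two, using the same trait culture and running each culture alone as a control. PCR removes escapes and morphogene carriers, the latter being roughly a third to a half of trait-positive plants. Adaptor-ligation PCR then prevents one event from being billed as several lines.

The manager should retain the house vector if it equals pGL190, and replace it if only pGL190 works. Prices should follow the facility's own first batches, with a fresh check for new genotypes and traits.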